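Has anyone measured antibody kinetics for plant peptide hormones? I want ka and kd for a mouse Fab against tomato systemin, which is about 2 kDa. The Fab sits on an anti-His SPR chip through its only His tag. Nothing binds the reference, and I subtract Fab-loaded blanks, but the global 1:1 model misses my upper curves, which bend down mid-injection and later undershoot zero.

Systemin binding may be knocking Fab off the chip. Blanks lack systemin and miss this, and each lost Fab weighs about 25 peptides.

Replace the global fit with two fits. For association, use only data preceding the bend, with R = Req × (1 − exp(−kobs × t)). Plotting kobs against molarity gives a slope of ka. For dissociation, timed from the injection's end, use R = A × exp(−kd × t) + offset. Allow a negative offset, because forcing zero inflates kd.

The evidence for this fix is limited, so check that different cutoffs give similar rates.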